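Judged hastily, cool overnight digestion of protein aggregated on beads looks excellent, because its peptides are so completely cut. Yet it identifies fewer proteins than a brief, hot protocol with heat-stable trypsin, possibly because the aggregates remain shut.

Similarly, bacteria inside implanted catheter tubes can appear to withstand a good antibiotic, probably because tissue plugs keep it out. Splitting the tubes beforehand can reveal its activity. In each case, the way the material is presented seems to limit what the agent can do.

Exercise

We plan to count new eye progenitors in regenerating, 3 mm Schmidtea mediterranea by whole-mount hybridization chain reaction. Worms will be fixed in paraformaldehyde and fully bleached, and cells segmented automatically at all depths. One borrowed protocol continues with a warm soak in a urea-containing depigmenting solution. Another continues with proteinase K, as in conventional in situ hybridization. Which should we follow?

Solution

Both protocols must get probes into compact material. Fixed tissue corresponds to the aggregate or plug, and buried progenitors to the undigested protein or sheltered bacteria. Those left dim will be missed, understating regeneration even though the visible cells look convincing.

Which treatment works better has to be learned from the worms themselves. Choose the soak, provided it is DEEP-Clear S1, and give it 30 minutes at 37°C. It seems redundant after bleaching, but it markedly improves both deep labeling and each cell's brightness, perhaps by loosening the tissue. Proteinase K helps probes penetrate while brightening cells slightly at best, and combining the two is no better than S1 alone. Wash probes out at room temperature instead of 37°C to roughly triple the signal. Mount in ProLong Glass or 80% glycerol, because Scale S4 leaves no signal to count.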